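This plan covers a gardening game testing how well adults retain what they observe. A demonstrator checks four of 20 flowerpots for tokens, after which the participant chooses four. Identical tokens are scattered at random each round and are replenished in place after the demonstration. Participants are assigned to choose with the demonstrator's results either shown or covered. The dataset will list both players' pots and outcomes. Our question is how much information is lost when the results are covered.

The natural first analysis compares mean errors and calls the excess forgetting. However, covering the results may prompt some adults to repeat every demonstrated pot, including empty ones, despite practice and good comprehension. A few such people can produce the same mean as widespread forgetting, so we will proceed as follows.

1. We will give both groups the same mix of demonstrations, from zero to four tokens.
2. We will plot each person's skipped token pots against their revisited empty pots.
3. We will flag exact copies, excluding four-token demonstrations, and complete avoidance, excluding zero-token demonstrations. Accidental copies are rare: someone who recalls only two successful pots and guesses the other two matches once in 153 rounds.
4. Most importantly, we will classify people showing either pattern on at least half their eligible rounds, vary that cutoff, and compare prevalence across groups.
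5. We will report the group difference for everyone and again without habitual copiers.

If little difference remains, we will describe it as concentrated among copiers. The remainder is no pure measure of memory, since covering influences who gets excluded.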